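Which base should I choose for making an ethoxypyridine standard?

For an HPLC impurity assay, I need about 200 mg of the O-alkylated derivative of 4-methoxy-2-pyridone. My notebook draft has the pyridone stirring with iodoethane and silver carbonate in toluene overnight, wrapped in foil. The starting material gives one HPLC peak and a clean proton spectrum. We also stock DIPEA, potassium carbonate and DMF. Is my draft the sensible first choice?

The usual choice is a silver salt in a non-polar solvent, and its weakness is that the oxygen selectivity may not carry over to chloromethyl ethers. With chloromethyl ethyl ether, a methoxy pyridone can give solely the N-isomer, making DIPEA in DMF preferable.

Iodoethane is a simple alkyl halide with no oxygen on the reacting carbon, so that exception does not concern you. Run the silver carbonate reaction as drafted, warming gently if it is slow. Then remove the solids, chromatograph the product, and record the spectra you would collect for any reference standard.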